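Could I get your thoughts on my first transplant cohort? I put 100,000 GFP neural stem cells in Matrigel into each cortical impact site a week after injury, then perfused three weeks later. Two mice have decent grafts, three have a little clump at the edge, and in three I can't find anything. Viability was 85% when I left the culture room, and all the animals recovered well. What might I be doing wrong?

My best bet is that the cells aren't staying where you put them. At one week the impact site is a wet, often open cavity, so Matrigel can wash out before setting, which fits your edge clumps. Wick away fluid, inject 2 to 3 µL at about 0.5 µL per minute, and wait five minutes before withdrawing slowly. Allow 10 to 30 minutes for gelling before closing.

Next, the cells may be deteriorating or settling during surgery, since that 85% was measured beforehand. Check whether your good grafts were the first injections. Keep cells on ice, prepare fresh batches every hour or two, remix before loading a chilled syringe, and count leftovers passed through the needle.

They may also be dying afterward, through inflammation or rejection. Human or mismatched cells need immunodeficient hosts or immunosuppression, and even GFP can be immunogenic.

Before repeating, stain a full section series with anti-GFP, since native fluorescence can fade. Cavity grafts also pull away with the skull or drop out of floating sections, so dissect gently and mount directly onto slides.

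Next time, perfuse two or three mice at 24 hours. Missing cells point to delivery, while good early grafts point to later death. If retention stays poor, inject into tissue about 0.5 mm from the cavity, or use small neurospheres. If grafts set but leave gaps against the host, try less Matrigel before more, since richer mixes can fill unevenly. About 1 part to 4 parts medium can suit dense fetal suspensions, but this varies between labs and yours is much sparser, so pilot it beside your current mix. Two decent grafts in a first cohort is a workable start.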